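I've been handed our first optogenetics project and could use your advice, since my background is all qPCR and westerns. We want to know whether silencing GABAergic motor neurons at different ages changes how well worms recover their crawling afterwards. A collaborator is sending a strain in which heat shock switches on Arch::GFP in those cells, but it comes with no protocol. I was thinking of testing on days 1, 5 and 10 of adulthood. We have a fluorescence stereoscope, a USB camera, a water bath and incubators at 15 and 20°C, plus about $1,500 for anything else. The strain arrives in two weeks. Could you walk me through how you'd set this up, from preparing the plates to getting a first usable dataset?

I'd pilot on day 1 adults first. Arch needs all-trans-retinal, which worms must be fed, and heat shock induction weakens with age, which could masquerade as an aging effect.

1. Ask your collaborator whether induction is transient or permanent (recombinase based). If permanent, induce everyone at the same larval stage. Otherwise, induce before each test and compare GFP across ages.
2. Buy retinal, a 550 to 570 nm LED with driver, a power meter and a red filter for viewing.
3. Make 100 mM retinal in ethanol and store it dark at -20°C. Seed NGM plates with OP50 containing 500 µM, wrap in foil and use within a week.
4. Pick L4s, keep them at 20°C and transfer daily while they lay. Keep them on retinal from heat shock until testing, since retinal eaten beforehand seems to run out before enough Arch is made.
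5. Submerge sealed plates at 33°C for 30 to 60 minutes and test 12 to 24 hours later, as Arch activity builds slowly. Confirm the timing at each age by light response, since GFP glows even without retinal.
6. On unseeded plates, film one minute of baseline, 30 seconds of light and five minutes of recovery. Start at a few mW/mm² and work up to about 15, looking for shortening and impaired backing.
7. Include heat-shocked worms without retinal and uninduced worms with it.

Then test 15 to 20 worms per group and age in three independent cohorts. Track speed with Tierpsy and normalize to each worm's baseline, since older worms are slower anyway.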